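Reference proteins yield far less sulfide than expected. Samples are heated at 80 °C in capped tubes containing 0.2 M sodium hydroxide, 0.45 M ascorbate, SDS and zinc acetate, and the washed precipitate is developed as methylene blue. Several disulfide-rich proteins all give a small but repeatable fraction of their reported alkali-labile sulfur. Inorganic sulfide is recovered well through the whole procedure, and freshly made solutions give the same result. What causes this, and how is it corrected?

The likeliest cause is the ascorbate, and the correction is to omit it. Alkali releases sulfide from protein without a reductant, and this much ascorbate sharply lowers the yield in NaOH at 80 °C. Inorganic sulfide needs no release step and is recovered normally.

The mechanism is uncertain, but ascorbate does consume hydroxide. Its second pKa is about 11.5, so 0.45 M sodium ascorbate buffers 0.2 M NaOH to roughly pH 11 to 11.5, instead of above 13. If ascorbic acid was used, the mixture is not alkaline at all.

To confirm and correct this:

1. Check which form of ascorbate was used, and measure the complete reagent's pH at room temperature against plain 0.2 M NaOH, using an alkali-tolerant electrode.
2. Heat one reference protein in the present reagent and in reagent without ascorbate. A large improvement confirms the cause. To see whether lost alkalinity explains it, include ascorbate with compensating base. Leaving about 0.2 M hydroxide free takes roughly 0.65 M total NaOH with sodium ascorbate, or 1.1 M with ascorbic acid, plus two to four equivalents per zinc.
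3. For routine use, heat the protein with only 0.2 M trisodium phosphate, 0.12 M SDS and about 40 mM zinc acetate. Phosphate gives a similar yield to NaOH with less scatter. Stop separate tubes at 0.5, 1, 2 and 4 hours and adopt a time on the plateau, expecting an hour or more at 80 °C.
4. Repeat the blanks and sulfide recovery under the new conditions, using polypropylene screw-cap tubes. Wash the pellets well, since residual base and any ascorbate both interfere with color development.

If the yield plateaus below expectation, reproduce the published alkali concentration, temperature and time exactly, and check how the result was expressed. Alkaline cleavage generally gives no more than about one sulfide per disulfide, so comparison with total cysteine sulfur exaggerates the shortfall.

Earlier samples should be rerun rather than multiplied by a correction factor, because the fraction released can vary between proteins.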